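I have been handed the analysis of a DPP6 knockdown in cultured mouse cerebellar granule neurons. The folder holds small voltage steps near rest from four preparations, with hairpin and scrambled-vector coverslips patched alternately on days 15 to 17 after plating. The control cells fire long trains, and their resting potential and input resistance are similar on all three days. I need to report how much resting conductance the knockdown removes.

I will compare the groups directly, calculating G = ΔI/ΔV for each cell and subtracting the knockdown mean from the control mean within each preparation. I would hesitate if these were recordings from days 8–10. Granule neurons are still changing electrically then, and the DPP6 effect can be much smaller than it becomes at about two weeks, even against same-day controls. These cells were patched on days 15–17, however, and the controls are stable and fire repetitively. I can report the average difference and its uncertainty as usual.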